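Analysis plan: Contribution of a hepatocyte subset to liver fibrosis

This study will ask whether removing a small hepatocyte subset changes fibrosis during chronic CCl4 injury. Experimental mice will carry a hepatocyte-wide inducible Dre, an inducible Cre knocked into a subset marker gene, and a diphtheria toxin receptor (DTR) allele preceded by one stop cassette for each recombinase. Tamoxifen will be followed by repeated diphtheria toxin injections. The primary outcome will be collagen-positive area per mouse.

Primary comparison. Triple-allele mice will be compared with littermates carrying Dre and DTR without Cre. Both groups will receive tamoxifen, toxin and CCl4 on identical schedules.

Rationale. Dre leaves much of the liver protected by a single stop. Slight read-through could allow weeks of toxin to produce fibrosis independently of Cre. A control retaining only Cre and DTR would match the knock-in but miss this injury, as would one denied tamoxifen or toxin. A benefit could then appear smaller, or a neutral intervention harmful.

Control priority. For each driver, we will identify the cells left with one stop and approximate off-target killing as population size × fraction recombined × probability of lethal leak. While leak is unmeasured, the largest population takes priority. Resources permitting, we will add identically treated Cre; DTR mice and mice with both drivers but no DTR.

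Pilot. Dre; DTR mice will first undergo the full schedule, including tamoxifen, without CCl4 and with or without toxin. We will measure ALT, cell death and collagen. Absent reporter fluorescence will not count as proof of tightness, since trace receptor can confer sensitivity.

Decision rules. We will adopt the shortest course that depletes the subset with little background injury. Any extension past four weeks will require revalidation. If background approaches the expected effect, we will use another ablation system.

Scoring. Blinded readers will quantify collagen overall and in each zone. Because CCl4 chiefly damages pericentral zone 3, periportal or midlobular fibrosis restricted to mice carrying both Dre and DTR will be flagged as a suspected artifact.

Limitations. The primary control does not match the Cre knock-in or its recombinase effects. Support for the artifact is limited and qualitative, and its mechanism is unproven, so the pilot is precautionary. Brief dosing, similarly sized driver populations or a functionally tight construct could alter the control priority.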